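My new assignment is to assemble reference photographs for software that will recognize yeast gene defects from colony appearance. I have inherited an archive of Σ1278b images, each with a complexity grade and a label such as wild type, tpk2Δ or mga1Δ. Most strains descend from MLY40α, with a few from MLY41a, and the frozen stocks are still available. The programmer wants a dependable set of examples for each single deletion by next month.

Most people would begin by pairing every knockout with its parent and keeping the clearest contrasts. Here that would favor the wrongly labeled images. MLY40α carries RIM15 1216G>T, a nonsense allele that MLY41a does not have. It leaves the parent looking almost normal while strongly amplifying the slight effects of tpk2Δ and mga1Δ. The software would learn double-mutant appearances under single-gene names.

My first job is therefore to sequence RIM15 in the stocks and look through any genome data for further stops or frameshifts. Until verified, knockouts descended from MLY40α get double-mutant labels. I will not assume that MATα strains from elsewhere have the allele.

Next comes the essential part, which is making true single deletions in confirmed RIM15⁺ MLY41a. Those will supply the reference pictures, even if they prove hard to tell from wild type.

To sort out differences between mating types, I will cross each new knockout to a MATα rim15Δ of the same lineage with a different marker. From tetrads I will collect several segregants each of wild type, both singles and the double, in both mating types. Mating type needs its own label, because MATα modestly lowers complexity whatever the RIM15 genotype. Diploids stay out, since they are mostly smooth already.

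I will grow everything together on yeast extract and peptone agar containing 0.5% glucose, photograph on day six, and have the images graded under code. Within a mating type, I will call it synergy if the double's drop from wild type exceeds the two single drops added together. The grades are ordinal and the existing evidence is qualitative, so that sum is only a guide.

Finally, I will put RIM15 back into the doubles and look for the milder appearance. The stop allele and the full deletion will keep separate labels, as the stop is usually less severe.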